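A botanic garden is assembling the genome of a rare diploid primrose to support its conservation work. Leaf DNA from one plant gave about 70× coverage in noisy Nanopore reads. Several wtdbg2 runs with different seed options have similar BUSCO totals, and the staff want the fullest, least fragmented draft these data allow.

Compare BUSCO gene identities between ordinary and homopolymer-compressed runs before discarding either. Nanopore reads often miscount repeated bases. Compressed seeds tolerate those errors, while ordinary seeds retain length information, so each probably finds overlaps the other misses. Different overlaps produce different breaks, and hence different sets of complete genes. With stronger set A, weaker set B and N genes searched, merging can add up to roughly |B \ A|/N, which totals cannot reveal. Combine complementary runs with quickmerge. Evidence is limited, so confirm at equal polishing that completeness and contiguity rise without inflating duplication or size.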